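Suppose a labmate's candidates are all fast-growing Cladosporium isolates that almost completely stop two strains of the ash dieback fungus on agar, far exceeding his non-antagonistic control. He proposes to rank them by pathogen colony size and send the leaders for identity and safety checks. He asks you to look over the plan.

Near-total inhibition by fast-growing Cladosporium is the detail that matters here. Such pairings also leave little or no regrowth on fresh medium, so colony size is a good guide. Size misleads when inhibition is moderate, as with yeasts that cut growth by about a third, where replating is needed to learn which colonies can recover. None of his candidates falls in that range. He should calculate 100 × (C − T)/C from pathogen sizes alone (C) and paired (T), rank against his non-antagonistic baseline, and send off the leaders as proposed.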